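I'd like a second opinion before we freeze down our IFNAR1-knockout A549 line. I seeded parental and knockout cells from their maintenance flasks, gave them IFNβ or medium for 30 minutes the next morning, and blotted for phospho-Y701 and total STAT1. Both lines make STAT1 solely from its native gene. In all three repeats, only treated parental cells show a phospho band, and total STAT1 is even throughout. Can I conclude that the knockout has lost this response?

Yes, you can. Phospho-Y701 can mislead when STAT1 is overexpressed from a plasmid, since the surplus protein is sometimes phosphorylated without receptor signaling. Your cells make only endogenous STAT1, so that concern does not apply and the ordinary reading stands.

Quantify phospho-Y701 relative to total STAT1 and plot all four conditions for each repeat. The parental response shows that the cytokine and antibody worked, while the even totals show that the knockout has STAT1 available. Report the loss of detectable IFNβ-induced phosphorylation and freeze your stocks.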